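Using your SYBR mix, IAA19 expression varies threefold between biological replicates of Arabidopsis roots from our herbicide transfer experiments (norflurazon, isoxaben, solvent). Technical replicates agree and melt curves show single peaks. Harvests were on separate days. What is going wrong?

My best bet is real variation between harvests. IAA19 responds to auxin within minutes and is influenced by light, time of day and reorientation of the root. Your technical replicates and melt curves make the mix an unlikely cause, although they cannot vouch for anything before the PCR.

Harvest at the same time after lights on and the same interval after transfer, with all three treatments represented each day. Keep plates vertical, take out one at a time, and freeze the roots within a minute or two. Cut at the same position and pool about 20 roots, since stray hypocotyl or differing proportions of root tip will shift the signal.

The next suspect is your reference gene, because norflurazon and isoxaben both disturb root physiology enough to alter common references such as actin. Normalise to two or three, for example PP2AA3, UBC21 and TIP41, after checking their stability. Third comes uneven RNA quality or reverse transcription. Treat with DNase, reverse transcribe equal amounts in one batch, and include controls without reverse transcriptase, as genomic DNA can also give a single melt peak.

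Your existing data should help separate these. Plot raw Cq values for IAA19 and the reference by harvest day, remembering that threefold is only about 1.6 cycles. If IAA19 shifts in all treatments together while the reference holds, it is a day effect. If the reference tracks treatment despite equal input, replace it. If both genes wander, check the RNA and remake the cDNA. If each harvest was run on its own qPCR plate, rerun them together first.

A consistent day effect may need no new experiment: analyse delta Cq values with day as a block, so each treatment is compared with its own solvent control. If only the herbicide samples vary, make fresh plates from single-use stock aliquots and collect four or five replicates. Adding IAA5 or GH3.3 will show whether the wider auxin response is varying too.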